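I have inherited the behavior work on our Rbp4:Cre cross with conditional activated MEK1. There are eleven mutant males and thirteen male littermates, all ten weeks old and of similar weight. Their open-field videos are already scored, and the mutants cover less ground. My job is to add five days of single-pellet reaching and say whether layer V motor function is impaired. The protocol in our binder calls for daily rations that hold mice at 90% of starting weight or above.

What catches my eye is a growth-promoting allele under a driver that also recombines in liver. This cross produces enlarged livers, and the mutants can fall ill and die on rations as mild as ours. Their normal weights do not reassure me, since liver mass could hide wasting.

I will check liver recombination and liver-to-body weight ratios in a few spare, age-matched mice of each genotype. The test cohort will get a week of sucrose pellets at home, two days of habituation and two of shaping. For everyone, chow comes out just two hours before a daily 5-minute session and goes straight back afterward. I will stretch that toward four hours only if healthy mice barely reach. Any illness at my daily check ends fasting and goes to the veterinarian.

I will describe the videos as showing lower spontaneous activity, possibly from liver pathology. That link is untested, but littermates with normal livers cannot exclude it. Blaming layer V would take a manipulation confined to the brain.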